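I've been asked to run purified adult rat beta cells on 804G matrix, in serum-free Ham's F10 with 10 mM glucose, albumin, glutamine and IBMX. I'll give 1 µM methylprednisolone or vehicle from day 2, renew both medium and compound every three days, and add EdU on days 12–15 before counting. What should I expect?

Most people would worry about the drug running out over a fortnight, but regular renewal covers that.

What gives me pause is measuring a response in such an old culture. Cells change while they are kept, and can bring that change to a later challenge. These particular cells, left untreated until day 6, can lose their proliferative response to glucocorticoids while remaining viable. The reason is unknown, and the result is a false negative.

That requires a late first dose, however, and mine falls on day 2. In this medium, exposure begun by day 3 works and keeps drawing cells into division for two weeks. My endpoint is late only because treatment is long.

I expect roughly a fifth to a third of treated cells to label, against a few percent at most with vehicle, and about 1.5 times as many live cells. I'll run it as written.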